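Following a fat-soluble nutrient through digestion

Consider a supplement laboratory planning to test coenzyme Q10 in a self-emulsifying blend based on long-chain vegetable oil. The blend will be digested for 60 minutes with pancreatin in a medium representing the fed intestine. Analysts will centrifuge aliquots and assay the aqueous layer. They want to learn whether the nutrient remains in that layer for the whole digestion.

A claim about the whole digestion needs measurements from its opening minutes, because aqueous concentration can fall and then recover. This happens with the decyl phenylalanine ester salt of tolfenamic acid in a lipid-rich, medium-chain formulation in fasted medium. Drug enters a dense oil and some precipitate within minutes of enzyme addition, yet is mostly aqueous an hour later. Readings from the two ends alone give a false impression of constancy.

Neither that trough nor its timing is established for other compounds, long-chain lipids or fed media. For the supplement, the appropriate course is to test for it directly.

Collect aliquots from replicate vessels just before pancreatin goes in and at 5, 15 and 60 minutes. Inhibit lipase on collection, apply one centrifugation procedure to every tube, and sample the aqueous layer free of oil. Then compare dilution-corrected concentrations. A result at 5 or 15 minutes that lies clearly below both the initial and final results means that the endpoint overlooks a temporary loss. Judge the blend on the full series, and make an early aliquot part of subsequent testing.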